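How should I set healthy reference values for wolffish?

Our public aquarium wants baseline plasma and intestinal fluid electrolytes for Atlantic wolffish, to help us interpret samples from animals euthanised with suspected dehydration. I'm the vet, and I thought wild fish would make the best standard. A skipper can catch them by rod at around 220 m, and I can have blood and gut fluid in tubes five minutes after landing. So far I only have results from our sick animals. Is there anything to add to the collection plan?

Add a chilled live tank, because your baseline should come from fish that have recovered from being caught.

The trouble starts before your five minutes do. Towing a fish to the surface probably forces seawater into its intestine, even when it has no swim bladder. Anterior Na⁺, Cl⁻ and osmolality go up and Mg²⁺ goes down, leaving a profile that resembles healthy salt absorption. Capture can raise plasma osmolality too, so against that standard a dehydrated patient might look normal.

First confirm that your wolffish survive the ascent. Then place most of them immediately in aerated seawater at seabed temperature, and sample a few aboard to show the state after capture.

Maintain that temperature ashore and keep disturbance low. Somewhere between nine days and seven weeks is a reasonable plan, but the minimum isn't established. Sample at intervals and take your reference values from the plateau. Each fish should go unfed and unhandled for at least four days beforehand. Write down what is in every gut, because the groups will differ in feeding too.

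At sampling, take blood, euthanise, and empty each intestinal segment into its own tube. Spin out the solids, treating boat and tank samples the same way. Analyse group, segment and their interaction, allowing for several samples per animal.

Check individuals as well. Resting gut fluid should have nearly the osmolality of plasma. Anterior fluid about 100 mOsm/kg higher, rich in Na⁺ and poor in Mg²⁺, suggests seawater entry, however consistent the fish are. Using Na⁺, (deck − recovered)/(seawater − recovered) approximates the seawater share.

The effect's size may differ in wolffish, and recovery also removes the pressure of depth. You can explore the stress component by chasing spare recovered fish through gradually warming water for as long as reeling takes. That leaves out towing, and what it does to gut fluid is unknown, so sample both fluids if you can.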